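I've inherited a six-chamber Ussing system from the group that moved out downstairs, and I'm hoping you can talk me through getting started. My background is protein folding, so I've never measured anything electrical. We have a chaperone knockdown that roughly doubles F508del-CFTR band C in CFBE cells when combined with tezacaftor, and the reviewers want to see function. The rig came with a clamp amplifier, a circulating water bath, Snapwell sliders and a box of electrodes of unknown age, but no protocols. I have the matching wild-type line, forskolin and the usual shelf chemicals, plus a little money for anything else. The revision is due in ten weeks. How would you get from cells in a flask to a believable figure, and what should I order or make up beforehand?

You'll be measuring short-circuit current, and I'd get wild-type cells working first. Order about 100 Snapwells, coating collagen and fibronectin, ivacaftor, CFTRinh-172, amiloride, sodium gluconate, carbogen with a regulator, and new Ag/AgCl electrodes. Fill electrode tips with 3% agar in 3 M KCl.

Make basolateral solution with (in mM) 115 NaCl, 25 NaHCO3, 2.4 K2HPO4, 0.4 KH2PO4, 1.2 CaCl2, 1.2 MgCl2 and 10 glucose. Apically, substitute sodium gluconate for NaCl and use 4 mM calcium. Add calcium last and check for precipitate. Keep the phosphate and apical sodium, since corrected F508del currents can read low without them even when wild-type recordings look fine.

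Seed 500,000 cells per coated insert and grow for about a week, aiming above 300 Ω·cm². Give 3 µM tezacaftor for the last 24 hours.

With blank inserts in warm, gassed basolateral solution on both sides, zero the offset and compensate for fluid resistance. Drift usually means bubbles or bad electrodes. Mount cells at 37°C, clamp to 0 mV and wait 20 minutes. Add 100 µM amiloride, 10 µM forskolin, 1 µM ivacaftor and 10 µM CFTRinh-172, letting each response plateau.

Spend three weeks learning, then four comparing control and knockdown, with and without tezacaftor, using triplicate inserts in three independent platings. Show traces and inhibitor-sensitive current per cm², and confirm knockdown on the inserts. If wild-type recordings still fail by week four, approach a CF core facility.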